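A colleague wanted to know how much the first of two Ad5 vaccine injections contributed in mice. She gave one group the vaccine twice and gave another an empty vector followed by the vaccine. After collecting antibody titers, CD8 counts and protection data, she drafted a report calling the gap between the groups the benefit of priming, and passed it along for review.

The draft probably overstates that benefit, because earlier Ad5 usually blunts antibody and CD8 responses to a later Ad5-encoded antigen, handicapping her controls. She should repeat the experiment with an added group given buffer and then vaccine, and judge two doses against that group. Subtracting the buffer-first mean from the vector-first mean, on a log scale for titers, gives the vector's own effect. Findings vary among labs, and antibodies to fiber-displayed epitopes can even increase, so she should check its direction separately for antibodies, T cells and protection.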